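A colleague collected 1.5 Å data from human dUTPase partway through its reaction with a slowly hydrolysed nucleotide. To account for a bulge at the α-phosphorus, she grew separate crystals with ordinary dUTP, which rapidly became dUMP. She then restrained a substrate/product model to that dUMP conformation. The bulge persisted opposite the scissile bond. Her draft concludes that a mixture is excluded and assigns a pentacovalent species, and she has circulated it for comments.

Review: The refinement tests only one product conformer. Rapidly hydrolysed dUTP effectively supplies ready-made dUMP, which can bind with its phosphate relaxed. Slow cleavage within a crystal can leave the inverted phosphate pointing an oxygen into that bulge, with no ordered magnesium or leaving group required.

She should let her original analogue co-crystals finish reacting without further nucleotide, confirm that the β- and γ-phosphates have disappeared, and build the remaining monophosphate from omit density. She should then repeat the mixture refinement with it. Since the evidence rests on one enzyme, she should overlay both products to see whether they differ here.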